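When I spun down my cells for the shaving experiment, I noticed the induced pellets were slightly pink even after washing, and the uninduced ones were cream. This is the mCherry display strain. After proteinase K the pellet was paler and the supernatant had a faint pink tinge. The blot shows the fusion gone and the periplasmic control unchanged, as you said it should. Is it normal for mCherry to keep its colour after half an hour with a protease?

Yes, that's normal. Folded mCherry is a tight beta barrel with the chromophore buried inside, and it resists proteinase K well. The protease cuts the exposed linker much more readily, releasing the barrel with its colour intact.

That fits what you saw: the pellet gets paler, the supernatant turns pink, and the full-length fusion disappears from the blot. With the periplasmic control unchanged, this is good evidence that the mCherry was on the surface. Any colour left in the pellet is probably released protein caught between the cells, or a little free mCherry inside them, and doesn't undermine the result.

You can carry on as planned. If you'd like a number from the colour next time, spin the supernatant a second time and read its fluorescence at about 587 nm excitation and 610 nm emission, against supernatant from cells incubated without protease. That gives you a quick measure of release without a blot.

Should you run the supernatant on a gel, expect the freed protein at around 27 kDa, though a terminal tag may have been trimmed off, so use an anti-mCherry antibody. Add PMSF before the sample buffer, since mCherry becomes digestible once it unfolds. Boiling also splits some mCherry at the chromophore, so an extra band near 20 kDa is nothing to worry about.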